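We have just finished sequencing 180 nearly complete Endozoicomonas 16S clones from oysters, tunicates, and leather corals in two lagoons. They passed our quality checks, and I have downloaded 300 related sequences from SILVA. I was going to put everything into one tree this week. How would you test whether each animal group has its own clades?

Sort by gene copy first, because divergent 16S paralogs can scatter one symbiont across your tree. Using complete genomes, find alignment blocks that consistently distinguish copies within strains, and type both your clones and the SILVA sequences by them. Analyze one type at a time, starting with the commonest among references. About a third may fall outside it, so track losses by host.

Next, realign and build Bayesian, parsimony, and maximum-likelihood trees. They can still conflict on some two-thirds of splits, so call a clade host-specific only if all three recover it.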